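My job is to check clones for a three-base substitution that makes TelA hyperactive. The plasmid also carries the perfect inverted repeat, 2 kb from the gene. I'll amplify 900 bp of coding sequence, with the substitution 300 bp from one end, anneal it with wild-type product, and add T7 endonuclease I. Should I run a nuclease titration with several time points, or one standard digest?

This combination makes me pause, because symmetric branched DNA may be cut into more pieces than the usual rule predicts. Junctions that hyperactive TelA makes at this repeat mostly fall into single arms with this nuclease, even in short digests, and an asymmetric centre is no sure remedy. Gentler digestion would be worth trying if I needed those arms paired.

But that requires a four-way junction, and my amplicon excludes the repeat. The nuclease will meet only linear duplexes, some with a small mismatch. I'll do one standard digest and look for 600 and 300 bp beneath the uncut 900 bp band.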